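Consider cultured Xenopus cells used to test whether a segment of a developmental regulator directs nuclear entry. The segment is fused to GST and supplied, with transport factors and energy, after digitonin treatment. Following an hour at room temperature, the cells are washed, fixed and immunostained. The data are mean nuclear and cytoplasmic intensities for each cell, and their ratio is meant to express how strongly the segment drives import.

Let N be the nuclear signal and C the cytoplasmic signal without sticking. The desired ratio is R = N/C. Cargo that adheres to cytoplasmic remnants adds a wash-resistant term S, giving

R(observed) = N/(C + S) = R/(1 + S/C).

Thus S = C halves the result. Subtracting a no-cargo blank cannot help, because that blank contains no S. We must shrink S while preserving N.

To shrink S, include 0.01% Triton X-100 during transport. It can work slightly better than 1% BSA, so 0.1% BSA is no assured substitute.

Preserving N seems to forbid detergent, but damage depends on dose. This amount is about 0.16 mM, below the critical micelle concentration, and can leave nuclei accumulating cargo and excluding antibodies.

Neither requirement is established for frog cells, so test both. For S, compare Triton, 1% BSA and no additive in at least 30 identically imaged cells each. For N, require receptor and energy dependence, plus exclusion of cargo-sized dextran and an antibody recognizing a frog intranuclear protein after the hour. Omit staining detergent, and use 0.25% Triton as the positive control. Keep the trace dose if it is cleanest and passes. If nuclei leak, lower it or use 1% BSA.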